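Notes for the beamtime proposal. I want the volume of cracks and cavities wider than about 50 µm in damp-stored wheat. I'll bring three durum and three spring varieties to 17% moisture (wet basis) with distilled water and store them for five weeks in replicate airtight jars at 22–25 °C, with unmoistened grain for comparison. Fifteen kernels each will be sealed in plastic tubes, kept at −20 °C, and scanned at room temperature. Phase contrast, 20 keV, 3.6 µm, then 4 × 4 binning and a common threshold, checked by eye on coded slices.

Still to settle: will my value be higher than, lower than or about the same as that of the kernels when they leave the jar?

The step that could alter the kernels between jar and scan is freezing, since growing ice could open cracks that I would count as storage damage. That needs freezable water. At 17% moisture, the water in wheat is closely associated with starch and protein, and ice does not form until the moisture content reaches roughly the mid-twenties. Mould respiration can add water, but the limited oxygen in airtight jars keeps that gain small. Neither the damp grain nor the drier controls should form appreciable ice at −20 °C.

Thermal contraction over about 45 degrees is a fraction of a percent and reverses on warming. The sealed tubes limit drying, and letting them reach room temperature unopened prevents condensation on the grain. Cold also halts further spoilage.

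Binning gives 14.4 µm voxels, so a 50 µm gap spans about three and a half, enough to segment with some uncertainty at the edges. Any cracks from wetting or storage will already be present at sampling.

My value should be about the same as when the kernels leave the jar.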